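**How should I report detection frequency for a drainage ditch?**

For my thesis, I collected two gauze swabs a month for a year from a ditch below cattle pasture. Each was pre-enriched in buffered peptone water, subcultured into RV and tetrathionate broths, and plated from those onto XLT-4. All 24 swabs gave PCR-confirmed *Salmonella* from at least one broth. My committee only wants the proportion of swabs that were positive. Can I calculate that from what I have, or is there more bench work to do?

A pre-enrichment from surface water can hold live *Salmonella* that neither RV nor tetrathionate recovers. That matters whenever a swab is about to be called negative on the strength of two blank broths. Such a swab needs its pre-enrichment plated directly on XLT-4, or the proportion positive may come out too low.

You have no swabs in that position. Every one of yours yielded a confirmed isolate, and an isolate from any route makes a sample positive. A direct plate can only move a sample from the negative column to the positive one, so it could not change your answer. It also makes no difference to the count whether one broth worked or both did.

Go ahead with the usual calculation, which is confirmed positive swabs divided by swabs tested. Provided your blanks were clean, report 24 of 24, or 100%, along with your media and incubation conditions. Describe it as detection frequency in that ditch over that year, since presence on a swab does not give a concentration. You need no further culturing.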